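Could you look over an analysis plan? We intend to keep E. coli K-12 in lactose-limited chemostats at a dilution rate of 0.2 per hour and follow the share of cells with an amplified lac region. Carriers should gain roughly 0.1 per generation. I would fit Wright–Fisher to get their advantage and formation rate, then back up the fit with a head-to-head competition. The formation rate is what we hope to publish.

A fast chemostat sweep can fit two models that agree on fitness yet differ about fourfold in formation rate. Your competition therefore cannot vouch for the rate. In simulated chemostats at s = 0.1, Wright–Fisher is the one that errs, running three- to fivefold high. The excess may reflect its omission of overlapping, nutrient-dependent generations, or growth during start-up before the generation count begins.

Simulate the parent, amplified cells and other beneficial mutants, with growth g = rS/(S + k) and density change dx/dt = x(g − D). Let lactose follow dS/dt = D(S₀ − S) − Σxg/Y. Supply your strain's maximum growth rate r, half-saturation constant k and yield Y, along with feed concentration S₀ and D = 0.2 per hour. Give carriers a maximum rate of r(1 + s/ln 2).

Make divisions, washouts and mutations Poisson events over brief intervals, and fit your frequencies by simulation-based inference. Publish that rate as a chemostat-model estimate, and use the competition to check s.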